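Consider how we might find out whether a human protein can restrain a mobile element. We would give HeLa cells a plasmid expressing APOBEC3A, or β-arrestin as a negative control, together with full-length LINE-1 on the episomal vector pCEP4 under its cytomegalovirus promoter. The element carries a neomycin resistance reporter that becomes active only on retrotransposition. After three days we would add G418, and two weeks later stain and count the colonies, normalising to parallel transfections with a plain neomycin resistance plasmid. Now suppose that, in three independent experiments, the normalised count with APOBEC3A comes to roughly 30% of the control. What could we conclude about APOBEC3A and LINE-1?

We could conclude that APOBEC3A inhibits LINE-1 retrotransposition in these cells, by roughly 70%, or about threefold. Each colony represents a cell in which the element's RNA was copied into DNA and integrated. Because we normalised to a plain resistance plasmid, we have already allowed for general effects on transfection, survival and growth in G418.

We might wonder whether the effect belongs to pCEP4 or its viral promoter. Both are identical in the β-arrestin comparison, however, and their job is simply to supply the RNA, after which the element's own proteins carry out reverse transcription and insertion. To mislead us, APOBEC3A would have to suppress this particular vector while sparing the plain plasmid. We have little reason to expect such selectivity from an enzyme that deaminates single-stranded DNA, whereas retrotransposition itself exposes just that substrate.

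We can therefore regard APOBEC3A as able to restrain LINE-1 when expressed in HeLa cells, and go on to ask which step it blocks and whether its deaminase activity is required.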